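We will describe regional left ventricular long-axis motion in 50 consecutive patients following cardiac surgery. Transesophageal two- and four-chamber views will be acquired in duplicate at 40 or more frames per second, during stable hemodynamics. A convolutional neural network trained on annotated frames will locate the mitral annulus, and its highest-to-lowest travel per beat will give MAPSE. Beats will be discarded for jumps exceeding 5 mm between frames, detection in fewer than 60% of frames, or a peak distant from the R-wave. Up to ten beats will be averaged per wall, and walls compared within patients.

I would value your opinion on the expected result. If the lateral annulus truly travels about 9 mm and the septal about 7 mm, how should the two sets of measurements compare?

Let's imagine we finish with the walls looking equal, even though the duplicates agree and few beats were rejected. Working backwards, we need an error that is smooth, repeatable and specific to one wall, because our filters mainly catch jumps, dropouts and mistimed peaks.

The first candidate is landmark placement. The network could steadily follow nearby tissue or a leaflet instead of the hinge. A constant offset cancels when we subtract lowest from highest, so the error must change through the beat. Taking extremes also turns jitter into extra excursion, which averaging won't remove, but similar jitter inflates both walls. To erase our difference, we need about 2 mm more bias on one wall across the cohort. That could happen in a patient with a prosthetic ring or heavy calcification, but it is unlikely on average with the annulus so close to the probe.

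The second is geometry. If we measure travel along the image axis, oblique motion reads short, and a duplicate view repeats the error. Yet shrinking 9 mm to 7 mm requires nearly 40 degrees of lateral misalignment with the septum perfectly aligned. A more plausible 20 degrees costs about 0.5 mm.

Finally, could the jump filter preferentially discard the faster lateral beats? At 40 frames per second, 5 mm per frame means 20 cm/s. Postoperative annular velocities are roughly 5–10 cm/s, so genuine motion should pass comfortably.

None of these is likely to overturn the comparison. We should see lateral MAPSE near 9 mm and septal near 7 mm, with a mean paired difference of about 2 mm, perhaps slightly compressed. Some individuals will show ties or reversals, but the lateral advantage should be clear across 50 patients. Viewing the tracking overlays in a subset would address the smooth errors that our filters miss.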